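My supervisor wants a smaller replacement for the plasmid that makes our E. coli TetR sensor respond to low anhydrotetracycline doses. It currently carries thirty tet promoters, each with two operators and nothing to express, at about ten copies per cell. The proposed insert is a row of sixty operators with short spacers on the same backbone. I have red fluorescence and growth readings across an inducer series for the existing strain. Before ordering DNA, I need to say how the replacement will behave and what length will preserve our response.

The usual calculation is repeats × operators per repeat × plasmid copies, which gives 600 sites per cell for both and suggests identical curves. Its flaw is treating every operator as equally effective. Bare, spaced operators sequester TetR better than operators inside intact promoters. With sixty bare sites I should expect more leak, lower fold induction and a lower half-maximal dose. Preserving our response will probably take fewer than sixty.

Having nothing to express does not stop a promoter from initiating transcription, which might disturb TetR binding. That mechanism is unproven, spacing could also matter, and the bacterial evidence is narrow. I have an expected direction, but I must measure the size.

1. I will build arrays of 10, 20, 40 and 60 bare operators, with varied 10–30 bp spacers, no sigma factor binding elements and a downstream terminator.
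2. I will pair them with 5, 10, 20 and 30 promoters on the same backbone, in one recA-deficient host. The empty backbone will be my zero, since it can affect growth and output.
3. I will titrate every strain, including no inducer and several dilutions below our present minimum. Otherwise I could miss the bare arrays' transitions.
4. I will fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ) against inducer concentration I to get leak αk, amplitude k, midpoint K and steepness n. Fold induction is (1 + α)/α. Nearly flat curves get no reported K.
5. I will plot K, leak and fold induction against sites per cell separately for each architecture. The counts giving equal effects will tell me their relative potency, and I will pick the shortest bare array that adequately matches our current strain.
6. I will check its length by digest after passaging and look for increased noise by flow cytometry.

I will tell my supervisor that sixty is likely to overshoot and that we should order the shorter arrays with it.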